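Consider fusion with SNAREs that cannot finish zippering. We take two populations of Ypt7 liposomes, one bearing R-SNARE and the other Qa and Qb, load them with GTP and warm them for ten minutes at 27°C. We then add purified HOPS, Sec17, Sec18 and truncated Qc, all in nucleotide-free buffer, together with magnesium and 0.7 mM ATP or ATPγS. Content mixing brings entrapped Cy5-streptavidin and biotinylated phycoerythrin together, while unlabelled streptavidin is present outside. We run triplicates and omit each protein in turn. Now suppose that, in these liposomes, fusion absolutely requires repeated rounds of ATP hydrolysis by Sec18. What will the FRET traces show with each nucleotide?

FRET here reports Cy5-streptavidin binding biotinylated phycoerythrin. Leakage could also bring them together, but excess external streptavidin captures escaped biotin sites, and tethering or hemifusion leaves the probes separated. Without fusion, you should therefore see little signal.

Could ATPγS nevertheless support fusion? It might suppress hydrolysis of trace ATP carried in with the proteins, but that would help only if hydrolysis were inhibitory. Under your supposition, blocking it prevents fusion. Any trace ATP would also be heavily outcompeted by 0.7 mM analogue.

Alternatively, Sec18 might turn over ATPγS itself or GTP left from loading. Either would have to sustain repeated cycles at a useful fraction of the ATP rate. That is unlikely, because Sec18 hydrolyses ATPγS very poorly and strongly prefers adenine nucleotides. The warming step offers no head start, since HOPS, Qc and Sec18 are still absent.

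With ATP, expect FRET to rise over minutes towards a plateau, provided the complete mixture is fusion-competent. With ATPγS, expect an essentially flat trace resembling the reactions lacking Sec18 or Qc, with at most slight drift. A robust rise with ATPγS would argue against your supposition.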